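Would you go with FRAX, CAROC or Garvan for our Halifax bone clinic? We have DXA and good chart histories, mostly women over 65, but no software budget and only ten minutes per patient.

I would use Canadian FRAX with femoral neck BMD. The web calculator is free, takes a minute or two, is calibrated to Canadian data, and is the preferred tool in the 2023 Osteoporosis Canada guideline.

That guideline recommends treatment at a ten-year major fracture risk of 20% or more, and suggests it at 15 to 19.9%. A previous hip or vertebral fracture, two or more fragility fractures, or a T-score of minus 2.5 or below at age 70 or older also warrants treatment. FRAX tends to understate risk after clinical vertebral or multiple fractures, even ones over two years old, so don't let a modest score talk you out of treating those patients.

The other two have narrower uses:

- CAROC is a good paper backup when you have no computer handy. It uses age, sex, neck T-score, fragility fracture and steroid use, but gives only broad categories and misses factors such as parental hip fracture.

- Garvan is worth adding for someone with repeated falls or several fractures, because it counts both and standard FRAX does not. Its outcomes differ, so don't apply FRAX thresholds to its results.

To stay within ten minutes, have patients complete a waiting-room checklist covering the FRAX questions and falls in the past year, since charts often miss parental hip fracture. Check whether your DXA software already includes FRAX, and that it is set to Canada. Measure height too, as a loss of over 2 cm between visits should prompt lateral spine imaging.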